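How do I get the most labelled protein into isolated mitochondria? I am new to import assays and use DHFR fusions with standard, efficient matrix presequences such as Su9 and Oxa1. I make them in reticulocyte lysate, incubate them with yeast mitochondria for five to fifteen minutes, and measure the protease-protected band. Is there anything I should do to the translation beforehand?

The common advice is to precipitate with ammonium sulfate and unfold in 8 M urea, but with your presequences that can reduce import. Strong presequences appear to pick up targeting factors in the lysate, and the treatment probably strips them away.

So use the translation as it is. Have about 50 µg of mitochondria already warmed (ten minutes, 30°C) in import buffer with 2 mM ATP and 2 mM NADH. Add the lysate last and mix straight away. One percent by volume suffices for analysis, but titrate upward for maximum loading. Avoid diluting it beforehand, which invites aggregation. Finish by diluting tenfold in ice-cold 0.6 M sorbitol, 20 mM HEPES-KOH, pH 7.4.

Save urea for substrates that demonstrably benefit, such as the weak Atp5 fusion. Only a few constructs have been examined, and presequence length is no sure guide. For anything new, import treated and untreated portions of one translation, digest with proteinase K, and subtract a control lacking membrane potential. Pick the larger absolute signal, since that also counts precipitation losses.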